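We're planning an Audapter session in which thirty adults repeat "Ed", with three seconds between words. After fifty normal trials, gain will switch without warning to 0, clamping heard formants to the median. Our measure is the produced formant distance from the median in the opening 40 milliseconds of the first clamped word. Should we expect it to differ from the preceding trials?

A nominal zero often hides a remainder, as with the weakened yeast promoter GALL, which still expresses in raffinose before anyone induces it. Your clamp may well be incomplete too. Gain 0 can leave about half the measured deviation, and that matters whenever speakers have a chance to respond to what remains.

Yours have no such chance. Auditory corrections to formants take roughly 100 milliseconds or longer, your word starts with the vowel, and no earlier trial was altered. A perfect clamp and a poor one therefore predict the same opening 40 milliseconds.

Expect no systematic difference beyond ordinary variation and drift. Use gain 0 as planned, and compare the same window of the microphone signal across trials.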